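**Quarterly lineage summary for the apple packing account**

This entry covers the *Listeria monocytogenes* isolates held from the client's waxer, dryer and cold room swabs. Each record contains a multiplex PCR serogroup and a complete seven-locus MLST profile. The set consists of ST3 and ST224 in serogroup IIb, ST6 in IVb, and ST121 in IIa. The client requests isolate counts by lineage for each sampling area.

1. Read the sequence types (STs) alongside the serogroups. A IIb result is doubtful evidence of lineage when the ST is novel, because some lineage III strains share the marker ORF2819 and that lineage can be frequent in packinghouses. Every ST in this set is established and has a known lineage, so that doubt does not apply.
2. Report ST3, ST224 and ST6 as lineage I. Their documented lineage agrees with the customary interpretation of IIb and IVb.
3. Report ST121 as lineage II. This is its known lineage, and the IIa pattern agrees.
4. Proceed without a tree or further sequencing. Phylogenetic placement serves genotypes that cannot be tied to a known ST or clonal complex, and it would add nothing to these assignments.
5. Retain the ST and PCR serogroup beside each lineage, so that a reviewer can see the basis for the call.
6. Total the isolates by lineage and sampling area, and issue the summary as final, since no assignment is awaiting confirmation.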